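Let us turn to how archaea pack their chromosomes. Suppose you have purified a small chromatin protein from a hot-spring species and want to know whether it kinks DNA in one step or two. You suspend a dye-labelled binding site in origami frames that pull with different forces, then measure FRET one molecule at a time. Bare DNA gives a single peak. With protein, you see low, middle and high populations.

Do three populations mean two steps? Not yet. Protein and frame together can produce middle density that neither produces alone. So take away the frame, keep the protein, and measure that same labelled DNA under matched conditions. Suppose the middle disappears, yet on frames it persists whatever the sequence, protein or force, even zero. Then give it a Gaussian with one fixed area across your normalised histograms, and count only the other two as states. If it survives without the frame, or shifts systematically with tension, it needs investigating instead.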